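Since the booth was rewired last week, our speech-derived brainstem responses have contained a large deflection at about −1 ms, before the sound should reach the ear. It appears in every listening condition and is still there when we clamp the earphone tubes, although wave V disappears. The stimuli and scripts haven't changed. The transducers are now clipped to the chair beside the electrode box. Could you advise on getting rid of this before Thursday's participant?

This is almost certainly electromagnetic pickup from the transducers, and moving them away from the electrode box will probably fix it. Clamping blocks the sound but leaves the electrical signal, and −1 ms is just where that signal should appear once you've corrected for the roughly 0.9 ms tube delay.

You can test this without a participant. Put the electrodes in saline, or join the inputs through resistors of about 5 kΩ, keep the usual lead layout, and run a few minutes of speech through your normal analysis. Confirm that the deflection appears, then repeat after each change.

1. Move the transducers off the chair, as far from the box and leads as the tubes allow, ideally with the box on the opposite side. Rotating them can also help. Don't lengthen the tubes, since that changes the delay and spectrum.
2. Twist or braid the electrode leads together to shrink the pickup loop, and keep audio cables at least 30 cm away, crossing at right angles where necessary.
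3. If it persists, suspect the rewiring. Unplug the transducers at their end and play the stimuli again. A remaining deflection points to cable crosstalk or grounding, so separate any newly bundled cables, disconnect any audio loopback into the EEG amplifier, and have the shields checked. An audio isolation transformer can break a ground loop, but recheck the level afterwards, and never disconnect protective earth.
4. If some remains, invert the audio polarity on half the trials and average, which cancels linear pickup while preserving wave V. With a rectified regressor, also average the responses to the positive and negative halves. Grounded mu-metal shielding around the transducers is the longer-term option.

On Wednesday, run a colleague with the tubes open and clamped, keeping impedances low and balanced. If a small, brief deflection remains, you can still measure wave V on Thursday, provided the clamped trace is flat at that latency. Keep a clamped block in the session, and use causal filters with gentle slopes to limit ringing. The same check will tell you whether last week's data are usable.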